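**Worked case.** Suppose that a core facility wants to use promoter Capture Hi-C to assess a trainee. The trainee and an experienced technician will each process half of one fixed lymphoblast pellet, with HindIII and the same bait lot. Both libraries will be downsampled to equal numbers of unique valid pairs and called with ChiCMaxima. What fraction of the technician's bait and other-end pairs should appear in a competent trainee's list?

Unequal depth is the obvious concern, but downsampling removes it. The subtler difficulty is that the score requires two thin, independent samples to agree on a precise location. When a broad peak is built from few observations, its highest point falls partly by luck, and falls elsewhere next time.

The observations here are ligation products, and the locations are restriction fragments. Two flawless workers can detect one loop and assign it to different fragments. The score will run low, and the trainee may be blamed for sampling noise.

Expect under 10% exact agreement with ChiCMaxima. That figure is particular to the caller: GOTHiC can give about 50%, although its calls may overlap active chromatin less often. Laboratories' results are mixed, so the facility should check its own baseline on established replicates.

For each of the technician's calls, find the distance to the trainee's nearest call at that bait. Set a tolerance from these distances, beginning at 20 kb, or about five HindIII fragments. This is too coarse to identify individual enhancers, but suits a comparison of libraries. Report both exact and tolerant matches as fractions of the technician's calls, treating 35-40% tolerant agreement as a rough guide and never as a pass mark.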